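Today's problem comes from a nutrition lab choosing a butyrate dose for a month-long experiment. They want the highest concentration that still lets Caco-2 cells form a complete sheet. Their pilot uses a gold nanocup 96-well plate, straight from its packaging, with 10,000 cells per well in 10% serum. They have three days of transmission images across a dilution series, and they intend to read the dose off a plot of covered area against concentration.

A quick reading of that plot could reject a harmless dose, because even untreated wells may look incompletely covered. Remember that the sensor reports material hugging the gold. Serum on bare metal leaves Caco-2 poorly attached, and 10,000 cells give only a sparse signal.

So we repeat the pilot with 20,000 cells on polyethyleneimine, or PEI. Its positive charge promotes spreading, usually giving more signal than bare gold, poly-L-lysine or collagen IV. Treat sample wells and blanks with 50 µL at 100 µg/mL for two hours at 37°C. Wash twice with sterile water, as leftover PEI is toxic. Take each baseline in warm medium with its butyrate dose, then swap in the cells in 100 µL of that medium. Image every 15 minutes for 72 hours, use the most sucrose-sensitive channel, and subtract cell-free background. Verify coverage by staining before you choose a dose.

Not every lab sees this benefit, so test it against uncoated wells. Keep some at each dose, too, because PEI might bind a charged supplement or conceal its effect.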